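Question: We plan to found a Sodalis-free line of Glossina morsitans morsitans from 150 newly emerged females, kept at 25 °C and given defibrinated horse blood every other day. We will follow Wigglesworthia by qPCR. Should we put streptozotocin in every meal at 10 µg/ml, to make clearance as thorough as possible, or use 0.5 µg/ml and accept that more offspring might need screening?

Best answer: You are comparing doses by what they do to bacteria, yet the animal swallowing them has to breed afterwards. A drug can distinguish nicely between two microbes and still injure their host, and counting microbes won't reveal that injury.

Your Wigglesworthia qPCR would therefore make the stronger dose look safe while your supply of founders ran out. At 2.5–20 µg/ml, streptozotocin atrophies the ovaries and ends larval deposition after the first cycle, although Wigglesworthia density stays normal. The drug is probably toxic to the fly itself. Expect at most one larva from each female, ever.

Take 0.5 µg/ml, which preserves fecundity and still yields Sodalis-free offspring. Give it in every meal from emergence, mate the females at three to four days, and keep treating while they reproduce. Compare larvae per surviving female with an untreated cage through at least the second cycle. Save all pupae, separated by cycle, and test the offspring by qPCR and microaerophilic culture. Then intercross flies from the cleared cohorts on drug-free blood.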